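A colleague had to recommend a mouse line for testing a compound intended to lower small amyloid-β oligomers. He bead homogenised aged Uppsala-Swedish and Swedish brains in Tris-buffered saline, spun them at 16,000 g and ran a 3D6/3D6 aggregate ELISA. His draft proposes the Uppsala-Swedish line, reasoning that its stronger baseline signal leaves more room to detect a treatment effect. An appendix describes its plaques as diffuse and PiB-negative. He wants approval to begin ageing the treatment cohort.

The diffuse plaques in the appendix matter because the extracts were spun at only 16,000 g. That force leaves large aggregates suspended, probably including loose plaque material broken up by the beads, while dense cores mostly pellet. Rapid aggregation can drain the small oligomer pool as it builds these deposits. His preferred line could therefore have the strongest signal, less total Aβ and less of the compound's target. Even a real fall in small oligomers might barely move his readout.

The line and spin should be chosen together before approval.

1. Fix the preparation. Use constant bead settings, 1:5 in Tris-buffered saline, and one hour at 16,000 g and 4 °C, with tissue of the planned endpoint age. Disregard published rankings from dissimilar buffers, spins or antibody pairs.
2. Split each supernatant and spin one part at 100,000 g. Assay both in dilution series to obtain C16 and C100.
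3. Calculate the sedimentable share, 1 − C100/C16. If it is high, most of his apparent room for improvement lies in large material.
4. Rank the lines on the 100,000 g fraction, multiplying its volume by the dilution factor that reaches the required signal. Expect the order to reverse, favouring a dense-plaque line such as Swedish or Arctic-Swedish. Use this fraction for the main endpoint, remembering that remaining soluble does not establish an exact aggregate size.
5. If the 16,000 g fraction is kept as a secondary endpoint and much of it sediments, treat it as a suspension. Mix during dispensing, avoid further clarification, and confirm that first and last aliquots agree and that signal survives freezing. Test prolonged storage separately.
6. Repeat the pilot if the antibody changes, because recognition of deposits and extracts can differ.

The reversal rests on little evidence, and its mechanism has not been demonstrated. His own paired spins should decide which cohort is aged.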